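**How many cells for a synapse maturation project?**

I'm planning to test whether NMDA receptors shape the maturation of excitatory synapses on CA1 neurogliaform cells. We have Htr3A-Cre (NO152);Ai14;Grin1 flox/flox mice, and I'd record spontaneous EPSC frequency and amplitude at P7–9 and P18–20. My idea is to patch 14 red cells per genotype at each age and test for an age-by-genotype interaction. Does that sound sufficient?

**Best answer**

Plan on about 28 red mutant cells per age, and measure NMDA current in each. With this cross, only about a quarter of labeled neurogliaform cells lose all synaptic NMDA current. Another quarter have reduced NMDA/AMPA ratios, below 1, and about half stay above 1. Waiting until your later age won't help, as the split is essentially the same at P6–11 and P16–21.

This directly affects your readout. At P16–21, cells below 1 have more frequent spontaneous AMPA events than the escapers do. Lumping them together would shrink the very difference you want to test.

Here is what I would do.

1. Start with about 15 red mutant cells from several mice at each working age, plus age- and lineage-matched controls. Check that the controls give a clear lower limit for the ratio.
2. In each recording, collect spontaneous events first. With inhibition blocked, stimulate lacunosum-moleculare and measure peak AMPA current at −70 mV. Wash in 5 μM DNQX and measure peak NMDA current at +50 mV with the same stimulus. Divide NMDA by AMPA.
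3. Split all red mutant cells at a ratio of 1. Make sure the low group really has little or no NMDA current at comparable stimulation, since bigger AMPA currents also pull the ratio down.
4. Keep escapers as within-slice controls. They could still have lost some receptors, so add unlabeled neurogliaform cells from mutant slices and retain your wild types.
5. Compare those three groups. If they match and only low-ratio cells differ, you have support for a cell-autonomous effect. If they don't match, think about partial loss, network effects or lineage.

You may see people pool Nkx2.1-Cre cells at P16–21, which is fine because those lose nearly all their NMDA current. For your mice, run the age comparison on the sorted groups.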